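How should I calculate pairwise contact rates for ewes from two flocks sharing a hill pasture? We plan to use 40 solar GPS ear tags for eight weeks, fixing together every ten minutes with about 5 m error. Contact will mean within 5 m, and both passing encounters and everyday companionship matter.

Catching passing encounters means estimating positions between fixes, and your threshold leaves little room for estimation error. Curves fitted independently each miss their data points in their own direction, so two that should run together can separate.

That could give you new links between flocks while making flock-mates look less close. In wild pigs, interpolation can take away more contact between companions than it adds, probably by this route. I'd suspect the same in sheep, but you will have to check.

Fit each ewe's track, predict every minute, and mark each ten-minute window containing a close minute. Even this can miss contacts present in the fixes, so set each pair's daily rate against its raw rate, within and between flocks. Where a rate drops, look at how far apart the predictions are at the recorded contacts. Keep interpolation for the rare meetings, and report raw rates too for companions whose contacts it deletes.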